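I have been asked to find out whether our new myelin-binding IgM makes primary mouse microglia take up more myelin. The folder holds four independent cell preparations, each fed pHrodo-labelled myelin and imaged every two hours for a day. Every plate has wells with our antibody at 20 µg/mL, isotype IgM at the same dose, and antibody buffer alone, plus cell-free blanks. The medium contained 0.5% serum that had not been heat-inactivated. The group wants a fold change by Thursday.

A fold change over what, though? My habit is to divide by the isotype, but control IgM can itself depress the 24-hour signal. If it halved uptake, an antibody that did nothing would seem to double it. The buffer wells, with cells and myelin, have to be my baseline.

I will subtract the blanks and take the area under each curve, calling these T for test, C for control and V for vehicle. Within each preparation I will calculate T/V, C/V and T/C. For each ratio, the 95% interval is exp(mean ± t × SD/√n), using the natural logs, with n = 4 and t = 3.18.

I can write "increases uptake" only if the T/V interval lies above 1, and add "specifically" only if the T/C interval does too. Should T/C pass alone, stimulation is unproven, and C/V will tell me whether suppression made the gap. Thursday's slide gets all three ratios.

The evidence for suppression rests on one control product, so ours may behave differently. If it departs from buffer, I will try a second nonbinding IgM.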